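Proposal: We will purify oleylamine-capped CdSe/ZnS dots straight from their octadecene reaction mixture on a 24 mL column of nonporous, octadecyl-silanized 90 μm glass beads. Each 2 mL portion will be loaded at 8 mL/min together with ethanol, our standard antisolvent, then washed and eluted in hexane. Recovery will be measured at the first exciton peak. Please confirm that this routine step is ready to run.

Review: The plan borrows a solvent from centrifugation, but leaves behind the force that collected the precipitate. Making something insoluble doesn't make it stick. Where a surface holds particles by way of a liquid film, a solvent that dissolves the film removes the means of capture.

On these beads, the film is the crude's own oil, with oleylamine helping it spread. Ethanol leaves less of it on the glass, and the resulting agglomerates do not adhere by themselves. Expect poorer capture, by an amount I can't specify, which could easily be blamed on the column's capacity.

Please revise the plan to condition and load with methanol, under which the oil remains a separate phase and coats the beads with the dots inside it. First shake crude, beads and methanol under ultraviolet light to confirm that the beads glow. On the column, keep the band within three quarters of the bed. Define VE as the volume that elutes 99.5% of a dye pulse, and wash with about 2 VE of methanol. Only then apply ethanol, the stronger extractant, for about 0.5 VE, stopping sooner if dots escape, and elute with hexane.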